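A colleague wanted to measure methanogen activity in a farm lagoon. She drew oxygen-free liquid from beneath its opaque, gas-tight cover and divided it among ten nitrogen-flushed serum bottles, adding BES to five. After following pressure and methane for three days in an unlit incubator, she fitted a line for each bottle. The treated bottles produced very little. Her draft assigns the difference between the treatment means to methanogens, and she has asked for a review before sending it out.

The usual first move is to subtract the inhibited rate from the control rate, as she did, and here it is appropriate.

I would question it for an open pond's sunlit, oxygen-rich surface water. Under those conditions BES can itself increase methane production, sometimes enough to outweigh any inhibition, and methanogens must be assessed independently. Her liquid came from beneath an opaque cover and remained anoxic and dark throughout. There is no reason to add a stimulation term or hold the draft for transcript measurements.

The calculation can be confirmed in five steps.

First, turn each methane reading into an amount per bottle. Multiply the methane mole fraction by absolute pressure and headspace volume, then divide by the gas constant and absolute temperature. Include dissolved methane and any methane withdrawn or vented earlier.

Second, fit amount against time for each bottle over a shared linear interval. Check the residuals for a lag or plateau, and check the pressure records for leaks.

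Third, divide each slope by the liquid volume, and calculate a mean and standard error for each group of five. The bottles are the replicates, however often each was sampled.

Fourth, calculate the methanogenic rate as the control mean minus the BES mean. Obtain its standard error by squaring the two standard errors, adding them and taking the square root. Give a 95% Welch confidence interval.

Fifth, express the share as 100 × (control mean − BES mean) / control mean. State the BES concentration and incubation temperature beside it.

I would add one sentence explaining that any methanogens escaping inhibition make this a slight underestimate. With so little production left in the treated bottles, that cannot alter her conclusion. Methanogens produced most of the methane in her samples, and the draft can go out with its analysis unchanged.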